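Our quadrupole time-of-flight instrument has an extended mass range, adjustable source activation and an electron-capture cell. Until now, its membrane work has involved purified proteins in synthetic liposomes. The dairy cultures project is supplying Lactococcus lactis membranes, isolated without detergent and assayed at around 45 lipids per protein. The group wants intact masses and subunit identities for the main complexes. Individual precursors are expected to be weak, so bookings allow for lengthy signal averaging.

These spectra arise when charged droplets dry and source activation strips the membrane from a complex before the quadrupole selects it. Supercharging additives assist that release, and the strength needed should follow the lipid load whichever analyzer comes next. Our liposome recipe deals with up to 1,000 lipids per protein. At 45, there is much less to disperse, and aggregation becomes a threat to long runs. Ordinary glycerol addresses both needs through mild supercharging and membrane stabilization.

1. Suspend and homogenize the membranes in 500 mM ammonium acetate. Use nitrogen cavitation on ice, initially 750 psi for 20 minutes, to make vesicles without local heating. Tune pressure for a uniform 100–200 nm population by light scattering.
2. Wash over a 100 kDa filter to clear salts. Finish at roughly 300 μg/mL protein in 500 mM ammonium acetate containing **5% (v/v) glycerol**, which replaces the strong liposome additive.
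3. Start with uncoated 4–5 μm tips, a platinum wire and 1.2–1.5 kV. Reproduce tip size and placement, because charging depends on initial droplets about 1/20 to 1/14 of the opening.
4. Leave collision energy just high enough for transmission and raise source activation until complexes resolve. Orbitrap starting values of −160 V and 300 °C do not translate directly to this source.
5. Spray aliquots with and without glycerol under one tune file. The approach has little validation across organisms or instruments, and 5% is only a starting point. Look for additional resolved complexes and signal lasting a full fragmentation acquisition.
6. Combine electron capture with collisional activation to identify each precursor. Check composition separately by ejecting subunits, balancing mass and charge, and looking for expected cofactors.
7. Report the inventory as partial, since even plentiful proteins can be missed when they lie mostly within the bilayer.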